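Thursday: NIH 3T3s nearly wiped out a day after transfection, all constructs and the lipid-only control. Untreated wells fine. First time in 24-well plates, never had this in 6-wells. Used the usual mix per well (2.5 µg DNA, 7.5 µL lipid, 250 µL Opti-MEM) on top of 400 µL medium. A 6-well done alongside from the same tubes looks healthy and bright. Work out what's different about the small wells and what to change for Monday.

I overdosed them by putting a 6-well mix into 24-well wells. The growth area is about 1.9 cm² instead of 9.6 cm², so the cells got five times the usual lipid and DNA per area. With 650 µL total instead of roughly 2.25 mL, the mix was also about 3.5 times as concentrated, and the Opti-MEM cut the serum to about 60% of normal.

The controls fit. Lipid alone killed them, so I needn't blame the constructs. Healthy untreated wells clear the plate and medium, and the bright 6-well clears the reagents.

For Monday:

1. I'll seed one fifth of my 6-well cell number on Sunday, roughly 40,000 to 50,000 per well, aiming for 70 to 80% confluence. Sparse 3T3s tolerate lipid poorly. I'll rock the plate in a cross pattern, because swirling piles cells in the middle of small wells.
2. Each well gets 0.5 µg DNA and 1.5 µL lipid in 50 µL total Opti-MEM, added to 500 µL complete medium. Any enhancer scales down fivefold too. My usual mix therefore covers five wells, or four with pipetting spare.
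3. With one fluorescent construct, I'll also try 0.75 and 1 µL lipid at the same DNA dose, in case less works as well.
4. I'll repeat the untreated and lipid-only controls, the latter at 1.5 µL, and keep one 6-well as a reference.
5. I'll look at four to six hours and change the medium if cells are rounding, then score survival and fluorescence on Tuesday.

If the scaled wells still look rough, I'll check the starting density first, then use the gentlest lipid dose that expresses well, or halve both DNA and lipid. Bare patches would point to drying or forceful pipetting, so I'll change medium a few wells at a time, down the wall.

Thursday's survivors are too stressed to trust, so I'll start from the stock flask and add the amounts for both plate sizes to my protocol.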